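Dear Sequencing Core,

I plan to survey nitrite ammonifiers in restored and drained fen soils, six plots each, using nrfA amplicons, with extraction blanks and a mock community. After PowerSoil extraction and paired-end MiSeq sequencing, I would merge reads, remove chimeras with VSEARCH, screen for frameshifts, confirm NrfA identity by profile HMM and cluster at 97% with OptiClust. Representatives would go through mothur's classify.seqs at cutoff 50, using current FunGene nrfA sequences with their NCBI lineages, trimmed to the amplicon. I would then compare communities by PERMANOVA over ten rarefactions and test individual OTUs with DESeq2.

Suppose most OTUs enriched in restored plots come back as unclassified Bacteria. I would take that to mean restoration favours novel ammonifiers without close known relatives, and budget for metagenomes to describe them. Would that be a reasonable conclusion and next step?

Your interpretation rests on what makes the classifier return an unclassified result. Artefacts are one route, but chimera removal, frameshift screening and the profile HMM make it unlikely that most of these OTUs are junk, and the blanks address contamination. Extraction and primer biases affect which organisms you see, without explaining why they lack names. A cutoff of 50 is already permissive, and trimming the references to the amplicon should help classification.

The lineages attached to those references are more troubling. FunGene draws on public sequence records, which include environmental clones labelled only as uncultured bacteria. The classifier treats those labels as taxonomy to be learned. An OTU could therefore match a previously sequenced soil clone almost exactly and inherit its empty lineage. Even if it also has a close cultured relative, the unnamed entries can outcompete that relative or split the bootstrap support. Horizontal transfer of nrfA adds to this, because similar sequences can carry conflicting phylum labels and push the assignment back to Bacteria.

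The output therefore does not measure distance from known organisms. Restoration could favour a familiar wetland group that happens to be heavily represented by unnamed clones, producing exactly your pattern. The mock community may well miss this, since its members are probably cultured strains with well-labelled references. Your PERMANOVA and DESeq2 results would still stand, because neither depends on the names.

I would not yet conclude novelty or commit the metagenome budget, and I am quite confident that the reference labels pose a real risk of misleading you. I would add one step, which is to compare the translated, enriched OTUs directly with NrfA from taxonomically identified isolates and assembled genomes, examining alignment identity and placement in a protein tree. If they sit close to identified sequences, the apparent novelty was an annotation problem. If they form distant, well-supported branches, metagenomes would be a reasonable next step.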